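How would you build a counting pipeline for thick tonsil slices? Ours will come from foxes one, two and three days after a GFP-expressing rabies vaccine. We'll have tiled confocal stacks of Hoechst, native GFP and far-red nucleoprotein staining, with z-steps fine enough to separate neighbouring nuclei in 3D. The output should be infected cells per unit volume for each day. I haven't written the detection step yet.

Merged cells are what people usually fear in crowded tissue, but your stacks will resolve individual nuclei. The harder decision is that you have two indicators of one state, sampled at several ages, and something must determine which objects enter the table. Indicators that agree early can drift apart if one persists longer. A detector built on the more fleeting one will pass a test on early images and then silently omit later objects, which no downstream filter can restore.

For you, the risky indicator is GFP. A diffuse cell fill is attractive for segmentation, and on day 1 it matches nucleoprotein (N). In fox tonsil on days 2 and 3, however, some cells have abundant N and no detectable GFP, probably because N is held in stable inclusions while GFP is lost. How many is unmeasured. A pipeline that starts from green objects would report them as having vanished.

So make N the criterion for infection, and make GFP just another column. Find foci in the far-red tiles, segment nuclei, and measure N in the surrounding cytoplasm. Accept cells above a threshold derived from unvaccinated tissue and secondary-only slices, and only then classify them by green intensity. Inspect a sample of N-only cells to confirm inclusions, and list GFP-only cells separately to check for autofluorescence or poor antibody penetration. Your output is (double-positive + N-only cells) / surveyed volume, with tissue that has no foci kept in the denominator.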